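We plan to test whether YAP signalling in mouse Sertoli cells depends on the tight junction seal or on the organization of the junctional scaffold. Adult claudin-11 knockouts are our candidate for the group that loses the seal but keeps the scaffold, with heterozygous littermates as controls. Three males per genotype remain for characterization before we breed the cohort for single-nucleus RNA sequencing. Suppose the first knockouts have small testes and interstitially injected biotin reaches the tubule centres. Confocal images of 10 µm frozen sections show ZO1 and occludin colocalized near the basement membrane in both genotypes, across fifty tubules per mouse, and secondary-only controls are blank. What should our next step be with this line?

Small testes and biotin at the tubule centres are what you would expect without claudin-11, and together they support loss of the seal. With ZO1 and occludin still near the basement membrane, the natural next step is to call the scaffold intact and breed.

The staining itself gives me little concern. Blank secondary controls argue against background, and fifty tubules per mouse should cover the range of epithelial appearances. Injection damage can let biotin in, but a leak is so well predicted by this genotype that I wouldn't spend animals on that.

If the sequencing later proved uninterpretable, the likelier cause would be that these proteins were sitting in a different kind of tissue. Adult claudin-11 knockouts lack advanced germ cells, and their Sertoli cells can lose polarity, detach and gather in luminal clusters. Your small testes already suggest substantial cell loss. In a shrunken epithelium, almost any junctional signal lies near the basement membrane, and two binding partners can stay colocalized in disconnected patches. A cross-section cuts through the junctional belt, so continuous belts and fragments can look much alike.

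That matters here because YAP responds to cell shape, attachment and crowding. Any of those could change its targets independently of the seal. Single-nucleus sequencing would separate Sertoli cells from germ cells, but it would not remove their response to losing their neighbours. I think this is a likely problem, although your images establish neither preserved nor disrupted organization.

I would hold the breeding and use the remaining males for one check, staining whole-mount tubules for ZO1, F-actin and SOX9. Image from the surface through to the lumen, and compare belt continuity and Sertoli cell position blind to genotype, treating each mouse as the replicate. Three per group should reveal gross disruption. I am fairly confident you will find enough to disqualify adults as your scaffold-intact group, and quite sure the present sections cannot justify that label.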